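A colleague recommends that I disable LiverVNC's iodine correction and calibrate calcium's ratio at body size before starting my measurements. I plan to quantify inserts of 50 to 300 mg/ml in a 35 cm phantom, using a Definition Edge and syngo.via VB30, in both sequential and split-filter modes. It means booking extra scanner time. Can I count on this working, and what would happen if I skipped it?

Yes, it is an established fix for that scanner, software, phantom size and concentration range. Skip it and your sequential results will come out around 20% low, with calcium left in the subtracted images. Split-filter values can saturate high or low, depending on the ratio entered.

Untick the correction and scan your inserts in the 35 cm phantom in both modes. For each, regress low-energy HU on high-energy HU and enter the slope. Expect about 1.57 for sequential and 1.14 for split-filter. Book the time and calibrate both.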